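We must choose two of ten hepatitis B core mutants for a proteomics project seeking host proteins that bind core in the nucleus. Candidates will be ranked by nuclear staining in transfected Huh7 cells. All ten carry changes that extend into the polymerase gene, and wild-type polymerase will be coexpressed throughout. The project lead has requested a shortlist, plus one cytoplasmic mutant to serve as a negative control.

The shortlist depends first on how much polymerase the cells receive. Dosing for full complementation tends to shift core toward the cytoplasm, which could eliminate a good candidate or even make it our negative control.

Screening wells will receive 125 ng polymerase plasmid and 875 ng core plasmid, keeping the mass ratio under 1:5. No published dose-response curve supports that boundary, so we will first titrate polymerase downward against a fixed amount of a nuclear mutant, filling with empty vector. We will adopt a lower dose if nuclear signal improves.

Rankings will reflect the increase over wild type at the same dose and time, using the same antibody. We will establish that baseline ourselves, because wild type can be substantially nuclear before much protein accumulates. Western blots must show comparable expression.

Each mutant will also be imaged alone. Across three independent transfections, we will score roughly 500 core-positive cells per blinded sample. Candidates advance when their shift has the same direction with and without polymerase, with fractionation as confirmation. The negative control must remain cytoplasmic when transfected alone.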